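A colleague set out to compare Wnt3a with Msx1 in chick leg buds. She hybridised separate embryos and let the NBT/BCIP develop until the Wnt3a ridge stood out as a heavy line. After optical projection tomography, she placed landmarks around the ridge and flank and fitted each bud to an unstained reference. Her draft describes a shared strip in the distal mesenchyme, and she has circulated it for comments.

Anatomy in these scans comes from autofluorescence, which heavy NBT/BCIP deposits block. Her Wnt3a buds were therefore fitted with little guidance at the very place they were stained. She might argue that a missing ridge could only drive the domains apart, making any overlap more convincing. However, signal from an obscured ridge maps down into the mesenchyme, so her strip is just what the artefact would produce.

The draft should describe the strip as probably artefactual. She should then return to the unwarped volumes and see whether Wnt3a stain actually lies below the ectoderm. For new embryos, she should use a peroxidase-conjugated antibody with fluorescent tyramide and no glutaraldehyde. Support for this remedy is only qualitative, so she should also map two markers known to lie on opposite sides of the boundary. Any strip about as deep as their overlap remains unresolved.

Even a cleaner map cannot dependably distinguish the ridge from the cells touching it. Since genes can occupy both tissues, she needs sections or double labelling before claiming coexpression.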